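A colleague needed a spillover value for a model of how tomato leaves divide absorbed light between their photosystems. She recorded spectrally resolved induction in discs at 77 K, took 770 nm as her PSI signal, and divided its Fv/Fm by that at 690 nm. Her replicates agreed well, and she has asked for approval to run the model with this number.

Re-extract the value at the minimum of the Fv/Fm spectrum, probably near 750 nm, and correct it before modelling. PSII's tail outlives the PSI band, so 770 nm includes extra PSII light, which the model would treat as energy delivered to PSI.

Plot R = Fv/Fm over 730–780 nm. With the measured Fm spectrum, fit R = RI + (R690 − RI)γ, where γ = (a + bλ)/Fm(λ) is PSII's share, leaving a, b and PSI's own ratio RI free. At the minimum, (R/R690 − γ)/(1 − γ) gives the fraction of PSI fluorescence due to spillover.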